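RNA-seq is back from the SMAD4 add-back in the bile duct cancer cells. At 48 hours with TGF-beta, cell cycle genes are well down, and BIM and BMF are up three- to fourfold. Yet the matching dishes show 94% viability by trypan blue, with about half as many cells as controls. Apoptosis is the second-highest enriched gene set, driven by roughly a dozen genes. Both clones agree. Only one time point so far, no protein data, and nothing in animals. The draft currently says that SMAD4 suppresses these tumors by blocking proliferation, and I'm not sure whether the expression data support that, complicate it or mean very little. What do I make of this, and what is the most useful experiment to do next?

Your data support the draft's idea, but don't exclude killing. Cell cycle genes are down and cell number is halved, so arrest is the best bet. However, trypan blue misses early apoptotic cells and any that detached or disintegrated. BIM and BMF are known TGF-beta/SMAD targets, so their induction is plausibly real, though it could mean cells are primed to die without dying. The enrichment adds little independent evidence.

Next, run one time course measuring division and death together:

1. Use both clones and empty vector controls, with and without TGF-beta, at 24, 48, 72 and 96 hours.
2. Count cells, including at time zero, and measure cycling with a one-hour, 10 µM EdU pulse.
3. Measure annexin V or cleaved caspase-3, pooling floating and attached cells, with staurosporine as a positive control.
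4. Include a caspase inhibitor arm, such as 20 µM Q-VD-OPh, and save lysates for BIM, p21 and cleaved PARP.

Reduced EdU without death or inhibitor rescue supports arrest. If the inhibitor restores some cell number, apoptosis contributes, and BIM/BMF knockdown comes next. If BIM protein rises without death, test priming with navitoclax.

If you see only arrest, repeat the treatment in Matrigel alongside monolayers, staining intact gels for dead cells and cleaved caspase-3. Growth on plastic can hide the apoptosis caused by restoring p53. That varies between models and may not apply to SMAD4, so check before ruling out killing.

For now, write that "SMAD4 restoration reduces cell number and cell cycle gene expression in TGF-beta-treated monolayers." Claims about suppressing tumors need animal data.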